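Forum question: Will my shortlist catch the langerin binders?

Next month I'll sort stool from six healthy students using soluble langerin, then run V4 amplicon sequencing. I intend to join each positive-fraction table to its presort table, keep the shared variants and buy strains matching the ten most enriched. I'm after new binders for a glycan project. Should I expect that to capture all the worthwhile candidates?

Best answer: No, keeping only shared variants can cost you real binders. In this kind of sort, some variants with no presort reads recur in different donors' positive fractions. They can look thoroughly out of place and still lead somewhere. *Corynebacterium accolens* is a nasal commensal, for example, yet a strain of it binds langerin specifically.

Rank the shared variants as planned, and hold the recurring extras outside the ranking, as they have no measured denominator. They won't all pay off, so sequence matched event numbers from one sample's positive and negative gates and prefer those concentrated in the positive. Put a no-stool blank through staining and sorting to reveal outside sources.

Buy every species matching each pick, because one variant can cover binders and non-binders. Run pure cultures on the cytometer with 25 µg/mL langerin and a 0–50 µg/mL titration in 2 mM CaCl₂. Insist on blocking by 20 µg/mL mannan and, separately, 10 mM EGTA. Claim binding for the strain as cultured, without claiming it was in your sort or your students, and reserve part of your order for these candidates.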